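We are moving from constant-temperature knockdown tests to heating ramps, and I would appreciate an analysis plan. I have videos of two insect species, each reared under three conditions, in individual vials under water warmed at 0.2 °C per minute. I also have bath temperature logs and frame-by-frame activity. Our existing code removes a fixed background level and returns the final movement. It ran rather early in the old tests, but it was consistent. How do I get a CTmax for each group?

Treat the ramp as a new measurement whose bias you have yet to establish. Code that runs early under constant heat can run late on a ramp when it keeps the old background level. It still overlooks faint twitches, but prolonged warming may bring bubbles and other disturbances that exceed that level. Any one of them can make a comatose insect appear active, and this probably outweighs the overlooked twitches. Multiply the delay by the ramp rate to get the cost, which for you is 1 °C per five minutes.

I would proceed in this order.

1. Replace the inherited background level. Take dead specimens of each species through the entire heating programme, look for noise increasing with temperature, and find each species' maximum signal per 15-second bin.
2. Bin the live recordings in the same way, subtract that maximum, and turn negative values into zeros. Read the logged temperature at the last remaining activity.
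3. Draw each insect's activity against temperature. Where an isolated spike follows the peak and collapse, open the video and see what moved. Also examine endpoints that coincide across vials or with the final frames.
4. Have someone score a subset of all six groups by eye. Calculate automated minus manual CTmax, and test method and method-by-treatment effects. An overall offset compromises absolute values, while an interaction also compromises treatment comparisons. Keep the static validation separate.
5. Add the temperature of the last midline crossing, defined by the body centre for both person and code. Give the count of insects with no crossing.
6. Analyse total distance too. Both added measures can detect rearing effects that final movement overlooks.

The expectation of an upward bias rests on little evidence, and better filtering might remove it, so let step 4 decide. If you must report sooner, label the values as relative and say that overestimation is the likelier error.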